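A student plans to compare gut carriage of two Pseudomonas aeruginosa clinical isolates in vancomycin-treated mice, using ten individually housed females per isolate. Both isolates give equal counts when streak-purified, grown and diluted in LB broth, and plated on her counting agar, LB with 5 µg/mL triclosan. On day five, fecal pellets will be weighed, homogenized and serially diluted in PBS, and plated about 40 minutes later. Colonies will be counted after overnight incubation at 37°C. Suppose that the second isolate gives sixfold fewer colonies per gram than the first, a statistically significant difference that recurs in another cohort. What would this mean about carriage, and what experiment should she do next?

A colony count depends both on how many living bacteria were in the pellet and on what fraction survived handling and grew on the plate. To read a sixfold difference as carriage, we need that fraction to be similar for the two isolates. Repeating the result makes chance unlikely, but a difference in recovery would repeat just as faithfully.

Several parts of the design are reassuring. Individual housing prevents mice from sharing bacteria, and weighing corrects for pellet size. Vancomycin has little activity against Pseudomonas, so any carried over in feces should not suppress either isolate. Forty minutes in buffer also allows too little growth to explain the gap.

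Now look at what her plating control covered. The cells were grown and diluted in rich broth, whereas the real samples leave the gut, meet fecal bile salts and fatty acids during homogenization, and wait in nutrient-free PBS before landing on triclosan. Pseudomonas tolerates triclosan through a resistant enzyme, a tight outer membrane and energy-dependent pumps. Clinical isolates vary in these defences, and some may also tolerate a sudden move into buffer poorly. One isolate could therefore plate perfectly from broth yet lose most of its colonies after this treatment.

She can test that without infecting more mice, by adding known numbers of bacteria to fecal material. Comparing PBS with LB as the diluent shows whether handling matters, and cell-only samples on plain agar establish the input. Equal recovery would strengthen the carriage interpretation considerably, although added cells cannot perfectly mimic gut-grown ones.

The result would not yet establish lower carriage, because unequal recovery is a real, though unproven, risk. Her next experiment should be a recovery test: add known numbers of each isolate to uninfected, vancomycin-treated mouse feces, process in PBS and LB side by side for 40 minutes, and plate on her triclosan agar. She should attribute to carriage only the difference that recovery cannot explain.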